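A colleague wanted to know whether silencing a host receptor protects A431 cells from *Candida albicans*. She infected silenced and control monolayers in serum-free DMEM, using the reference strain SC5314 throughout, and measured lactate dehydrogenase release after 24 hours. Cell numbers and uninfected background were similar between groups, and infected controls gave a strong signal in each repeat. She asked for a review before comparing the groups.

Infecting in the cells' usual DMEM can mislead when clinical vaginal isolates are being compared, because most make few hyphae there and falsely appear harmless. Such work calls for serum-free, phenol red-free RPMI-1640. Her only fungus, however, is SC5314, which filaments and causes reproducible damage in DMEM. Her medium is therefore suitable, and nothing needs repeating. She should go ahead, subtract each group's uninfected background from its infected readings, and compare silenced with control cells across the independent experiments.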